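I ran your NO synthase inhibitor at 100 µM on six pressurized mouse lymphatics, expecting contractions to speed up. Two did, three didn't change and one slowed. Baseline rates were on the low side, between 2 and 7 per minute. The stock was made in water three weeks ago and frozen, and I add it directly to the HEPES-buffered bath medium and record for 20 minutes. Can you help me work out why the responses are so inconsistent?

Most likely there is little NO to block. Without flow, basal NO often has only a small effect on frequency in mouse lymphatics, and at 2 to 7 contractions per minute, your mixed responses could simply be drift and counting noise.

I'd check these in order:

- The baseline may be unstable. Equilibrate for 30 to 60 minutes at 37 °C and about 3 cmH2O, with both reservoirs level, then compare ten-minute windows against vehicle controls.
- Exposure may be too short. If this is L-NAME, it needs hydrolysis to become fully active, so allow 30 to 40 minutes. Premix it in warm medium, since direct addition can mix unevenly and disturb the temperature.
- Check the glucose in your medium. Around 25 mM, as in high-glucose DMEM, can slow mouse popliteal lymphatics through KATP channels and might mask a response. If yours is that high, see whether baseline rates rise at about 5 mM.
- The stock is a less likely cause. Three weeks frozen is usually fine for L-NAME, but making it fresh removes the doubt.

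The quickest test is acetylcholine, around 0.1 to 1 µM, before and after the inhibitor. If it suppresses contractions beforehand and much less afterwards, the block works and your result is probably real. If the response persists, try fresh inhibitor or 100 µM L-NNA. If there is no initial response, suspect endothelial damage, often from an air bubble.

Analyse amplitude, tone and ejection fraction too, since they may change when frequency doesn't. For a clearer effect, impose flow to raise NO production before blocking it.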